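A protein chemist naturally assumes that full-length product means phosphoserine was inserted at the engineered stop codon, since failure should end the chain. But in bacteria lacking the termination factor RF1, ordinary amino acids fill the gap. Yield stays high because a substitute process finishes the job, and a final tally cannot tell who did the work.

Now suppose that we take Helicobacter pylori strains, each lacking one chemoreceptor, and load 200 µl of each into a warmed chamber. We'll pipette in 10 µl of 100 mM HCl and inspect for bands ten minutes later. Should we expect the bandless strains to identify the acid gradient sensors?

Think of the band as our yield, and another receptor as the substitute amino acid. A true sensor's deletion may well look normal, and we would cross it off.

Here is something the analogy won't tell you. A strain with no band can flee a local gradient faster than wild type, probably because the band reflects life in a chamber acidified throughout. Even complementation would miss that.

So we film the first seconds instead. Let a needle release 50–100 mM HCl at about 0.4 picolitres per minute, too little to shift bulk pH, and test deletions singly and together. Expect wild type and single mutants to retreat, and escape to vanish when both overlapping sensors are gone.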